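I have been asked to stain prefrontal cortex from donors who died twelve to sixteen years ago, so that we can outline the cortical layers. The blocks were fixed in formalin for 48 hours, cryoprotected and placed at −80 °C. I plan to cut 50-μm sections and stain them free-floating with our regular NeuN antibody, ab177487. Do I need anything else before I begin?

The collection dates give me pause, because ab177487 can miss nearly every neuron in prefrontal cortex left in formalin for five years or more. With such material I would start with ab104224 and, since labs get differing results, test the longest-fixed blocks beside briefly fixed ones.

But these blocks spent only two days in fixative. The remaining years were freezer time, so prolonged formalin storage doesn't come into it. I will use ab177487 with our normal retrieval and routine controls, and trace the layers as planned.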